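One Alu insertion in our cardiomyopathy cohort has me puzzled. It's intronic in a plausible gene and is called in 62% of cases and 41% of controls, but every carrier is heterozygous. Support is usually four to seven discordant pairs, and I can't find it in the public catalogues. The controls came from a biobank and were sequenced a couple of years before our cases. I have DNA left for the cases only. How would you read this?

I'd treat this as a batch-dependent artefact until PCR shows otherwise. With 62% carriers, Hardy-Weinberg predicts about 15% of cases should be homozygous, and an insertion that common should already be catalogued. Four to seven pairs is also thin for a heterozygote at 30x.

My best bet is reads from a reference Alu or duplicated sequence, with differences in read length, insert size or depth creating the association. Check for a reference Alu within about one fragment length, since unusually long or short fragments reaching into it can look discordant, and compare insert sizes between batches. Also look for a 7SL RNA annotation within about 200 bp: Alu descends from 7SL, so its reads can match, and Alu-only masks miss it. Library chimeras around a poly(A) tract come next. A real insertion with miscalled homozygotes is less likely.

Inspect ten carriers and ten non-carriers from each batch in IGV, looking for split reads at both junctions, a poly(A) tail and a target site duplication. Check that the anchors map uniquely, and whether supposed non-carriers have the same reads just below threshold.

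Then test about a dozen called cases and a dozen uncalled ones with unique flanking primers, plus an Alu junction assay, since the shorter allele amplifies preferentially. Sequence any band about 300 bp larger than expected. If carriers show neither product, drop the call.

If it is real, regenotype both groups from identically processed reads at matched depth, adjusting for ancestry. Because batch and disease status are completely confounded, you would still need a tagging SNP or fresh controls typed by the same PCR to believe the association.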